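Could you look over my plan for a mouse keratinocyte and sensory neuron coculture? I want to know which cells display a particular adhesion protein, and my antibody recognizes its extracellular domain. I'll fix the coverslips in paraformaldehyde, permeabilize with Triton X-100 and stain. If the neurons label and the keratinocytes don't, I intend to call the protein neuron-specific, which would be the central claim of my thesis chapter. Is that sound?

An immunofluorescence image records where an antibody could find its target after processing, and that can differ between cell types on one coverslip. Labeled neurons therefore don't prove that you could detect the protein in keratinocytes.

In fly larval fillets, one Basigin antibody can miss the epidermis when fixation comes first, although neurons still stain. Applied to living tissue, it gives epidermal signal, for reasons that remain unknown. That is only a risk for your cultures, but your epitope is extracellular and your claim rests on a negative, so check it.

1. Set up sibling coverslips for two staining orders, each with a no-primary control.
2. Process one set by fixing first, as planned.
3. Give the other set primary antibody while the cells are alive, without detergent. Fifteen minutes at room temperature is a starting point borrowed from flies. Rinse three times in PBS at 3-minute intervals, fix immediately, then permeabilize and add secondary.
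4. Match the antibody dilution, permeabilization detergent and imaging settings across the sets.
5. Score the keratinocytes themselves, away from neurites that could be mistaken for cell borders.

If the fixed-first keratinocytes stain, keep your usual order, which can also reach intracellular protein that live labeling misses. If only the live ones stain, knock the protein down in keratinocytes, and adopt live labeling once you see that signal fall. New signal alone doesn't establish specificity.

If neither set stains, try Tween-20 in place of Triton, without assuming it will be better, and seek independent evidence from a reporter or a second antibody. Hold back the claim of neuron specificity until the keratinocytes have stayed negative through those checks.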